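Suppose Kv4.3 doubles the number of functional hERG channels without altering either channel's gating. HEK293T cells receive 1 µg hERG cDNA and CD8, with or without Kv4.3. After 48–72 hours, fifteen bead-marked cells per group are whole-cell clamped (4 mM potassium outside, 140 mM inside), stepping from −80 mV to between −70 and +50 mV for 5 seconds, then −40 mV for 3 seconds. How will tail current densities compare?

I start with what produces the tail. During depolarisation, hERG channels open and largely inactivate. On return to −40 mV, they recover quickly and close slowly. With potassium reversing near −90 mV, there is about 50 mV of outward driving force in both groups, so tail amplitude should scale with channel number.

But the electrode records everything, so could Kv4.3 itself inflate the tail? To mimic a doubling, it would have to supply as much current as the control hERG tail, probably hundreds of picoamps or more. Kv4.3 inactivates over tens to hundreds of milliseconds, leaving very little after five seconds, and it recovers poorly at −40 mV. Any channels still open should close much faster than hERG. Leak and endogenous HEK293T currents are normally small at this voltage with a good seal, and should be similar between groups.

I also wonder whether series resistance could compress the larger tails. As a rough example, 2 nA through 2 MΩ left uncompensated costs 4 mV, against 2 mV for a control half that size. That trims the ratio by only about 4%.

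I therefore expect tail current densities about twice as large with Kv4.3, after every step that appreciably activates hERG. Both curves should rise sigmoidally and plateau at positive voltages, and they should superimpose when normalised, with the same half-activation voltage and decay kinetics. Kv4.3's own current will appear as a brief transient early in the depolarising step, well separated from the tail.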